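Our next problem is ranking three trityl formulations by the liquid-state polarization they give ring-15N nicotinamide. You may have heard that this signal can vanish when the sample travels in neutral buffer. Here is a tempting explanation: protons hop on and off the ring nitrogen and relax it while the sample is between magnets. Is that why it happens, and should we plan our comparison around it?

Plan around the loss, but don't commit to that explanation. There is a setup in which transfer at pH 7.5–8 leaves no observable ring signal, although the pKa is only about 3.4. The polarization probably disappears at low field. Proton exchange might be responsible, but so might trace metals or other relaxing species. Nobody has established which.

What works there is ordinary water at pH 12–13. Heavy water and a transfer magnet both fail to save the neutral sample. So begin with about 50 mg in 4 mL of pH 13 medium, made with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Otherwise you could get three blank spectra from three good formulations.

Laboratories disagree here, and signal reportedly survives near pH 6 elsewhere. Take one batch, therefore, and compare neutral and basic dissolutions with equal EDTA, volume, route and delay, confirming each pH afterward.

Our ranking doesn't require neutral pH, so we can skip the acid and its heavy polarization cost. Unless neutral transfer gives a usable signal at least as large, we will measure all three formulations in base.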